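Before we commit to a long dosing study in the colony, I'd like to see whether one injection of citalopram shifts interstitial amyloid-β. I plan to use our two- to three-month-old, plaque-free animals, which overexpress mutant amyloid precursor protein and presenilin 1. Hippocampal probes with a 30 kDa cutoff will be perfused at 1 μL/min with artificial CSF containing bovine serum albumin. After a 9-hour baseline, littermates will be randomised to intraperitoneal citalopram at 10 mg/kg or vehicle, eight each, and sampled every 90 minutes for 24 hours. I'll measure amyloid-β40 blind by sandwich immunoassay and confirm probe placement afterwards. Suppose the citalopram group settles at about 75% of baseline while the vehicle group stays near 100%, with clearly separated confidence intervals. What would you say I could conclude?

Let's start with what microdialysis needs from the tissue. It relies on a soluble, diffusible pool and on reasonably steady recovery through the probe. Amyloid-β is awkward because it sticks to surfaces and can exchange with plaques. Here we have albumin to limit sticking, no plaques to buffer changes, and a peptide of about 4 kDa facing a 30 kDa membrane. Recovery will be incomplete, but expressing each animal against its own baseline cancels that. Probe fouling, injection stress or daily rhythm would have to produce a 25% fall only in the drug group, and the flat, randomised vehicle group argues strongly against them.

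Next we can ask whether overexpression creates abnormal processing that citalopram happens to affect. The transgenes change how much peptide is made and the balance of its forms, but production still uses the usual secretases and responds to neuronal activity and signalling. To explain the result away, we would need a drug-sensitive route peculiar to these animals, and nothing here suggests one. The model could affect the size of the response elsewhere, but both groups share it, and it is the very colony we want to dose.

We can therefore conclude that one 10 mg/kg injection of citalopram lowers hippocampal interstitial amyloid-β40 by about a quarter in these young, plaque-free animals over the period sampled. That is a sound basis for the long study. Whether production falls or clearance rises, and whether the effect persists, extends to amyloid-β42 or reduces plaques, remain separate questions.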